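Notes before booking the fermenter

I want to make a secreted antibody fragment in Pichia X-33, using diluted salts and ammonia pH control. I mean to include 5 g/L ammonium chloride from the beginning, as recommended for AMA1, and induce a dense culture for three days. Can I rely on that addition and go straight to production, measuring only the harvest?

I should run an unsupplemented pilot first, with ammonium readings and reducing gels every few hours. The supplement is only a likely reason AMA1 survives, and my protein, strain and induction all differ. A blank harvest wouldn't tell me whether my fragment was destroyed or never made. If its band rises and disappears, I'll compare 5 g/L ammonium chloride, 5.5 g/L sodium chloride and no addition, requiring the loss to recur in the last. I'll adopt the supplement if it saves more intact fragment, and stay with ammonia alone if repeated plain runs accumulate intact product through harvest.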